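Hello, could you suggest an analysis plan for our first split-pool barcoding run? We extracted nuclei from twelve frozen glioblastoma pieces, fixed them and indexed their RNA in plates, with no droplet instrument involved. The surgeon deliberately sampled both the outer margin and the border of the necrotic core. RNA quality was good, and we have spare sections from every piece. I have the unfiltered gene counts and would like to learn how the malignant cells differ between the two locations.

Split-pool profiles arise by barcoding whatever RNA travels with each nucleus, including mitochondrial transcripts in attached material. Tissue that was dying before surgery can yield a large mitochondrial share whether you use plates or droplets. A routine 5% cap could thus strip out most of your core-border cells and make the two locations look falsely alike.

First, address background RNA and doublets, and choose count floors from your own distributions. Then set the mitochondrial cap at around 50%, which is the choice that matters most. List the losses at 5%, 10% and 20% for every piece.

Cluster after SCTransform, with mitochondrial percentage as a regression variable. Give any high-mitochondrial group its own label, recluster it, and look for glial and immune markers, cycling genes and tumor copy-number changes.

Use your spare sections for cleaved caspase-3 staining or spatial transcriptomics. A crisply outlined high-mitochondrial patch would place the signal in the tumor itself. Keep populations with such backing, and discard unidentifiable ones with few genes.

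This cap has not been optimized, so run your location comparison both including and excluding that group.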